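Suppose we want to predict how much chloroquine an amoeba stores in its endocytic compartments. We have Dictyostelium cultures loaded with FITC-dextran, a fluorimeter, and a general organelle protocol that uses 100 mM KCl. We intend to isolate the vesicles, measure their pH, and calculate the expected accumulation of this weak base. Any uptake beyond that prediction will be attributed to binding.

Your prediction describes the living cell only if the vesicles stay acidic on their way to the cuvette. For a base that takes up two protons, half a pH unit changes trapping about tenfold.

Now, KCl looks like a sensible imitation of cytosol. Yet monovalent ions beyond about 25 mM can make these vesicles aggregate and alkalinize. Probably cations enter in exchange for protons while the cold pump sits idle.

So let 210 mM sucrose provide the osmotic support throughout. Include 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, and titrate to pH 7.3 with Tris. Filter-lyse the chilled cells, clear the debris at low speed, and collect vesicles at 20,000×g for ten minutes. Resuspend in that buffer with 1 mM ATP and 10 mg/ml bovine serum albumin, then assay immediately. You cannot count on that ATP to repair earlier losses.

Not every laboratory sees this salt sensitivity. Before modelling uptake, check pH and aggregation across several salt concentrations at equal osmolarity.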